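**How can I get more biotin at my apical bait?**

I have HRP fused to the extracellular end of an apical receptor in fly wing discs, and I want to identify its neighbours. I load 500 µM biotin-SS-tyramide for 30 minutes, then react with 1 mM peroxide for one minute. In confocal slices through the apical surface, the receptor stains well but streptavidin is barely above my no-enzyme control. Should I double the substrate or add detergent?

**Best answer**

Adding substrate or permeabilising is the usual response, but it assumes you have too little labelling, and you may have too much. Surplus radicals probably saturate nearby targets and travel on to the basement membrane, which can far outshine the bait. Apical slices would miss this, and your control would still be blank.

Collect a stack through the entire disc and measure the separation between the receptor and biotin peaks. If biotin peaks basally, try 50, 40, 20 and 10 µM substrate with your timings and peroxide unchanged. Go through the whole series, since a tenfold cut may be insufficient. Alternatively, quench at 15 seconds.

For each cell, calculate R = (apical intensity − background) / (matrix intensity − background). Pick a condition with high R, overlapping peaks and reliably detectable signal before doing any proteomics.

Those concentrations rest on limited imaging in another tissue, so let your own stacks decide. Redo the series if you change the dissection or move to a bait in another compartment.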